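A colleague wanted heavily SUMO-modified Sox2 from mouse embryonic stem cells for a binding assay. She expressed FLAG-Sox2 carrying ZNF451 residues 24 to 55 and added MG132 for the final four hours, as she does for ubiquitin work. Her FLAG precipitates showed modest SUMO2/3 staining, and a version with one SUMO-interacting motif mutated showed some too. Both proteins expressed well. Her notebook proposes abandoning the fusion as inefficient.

Calling the fusion inefficient would blame the construct for a contrast that the procedure may have narrowed from both sides. Most importantly, MG132 can suppress modification by this module. The likely, though unproven, reason is that accumulating conjugates drain free SUMO2/3, while the module needs one SUMO to transfer and another on the back of the E2. Meanwhile, her single mutant may still be active.

She should repeat the preparation without MG132, using a control mutated in both motifs. After cold lysis with 20 mM N-ethylmaleimide, she should precipitate through FLAG and normalize SUMO2/3 staining to FLAG staining. Expressing that value relative to a noncleavable Sox2-SUMO2 standard gives a rough modified fraction, which runs high if chains form.

Reports from other groups conflict, and a substrate degraded through SUMO could benefit from the inhibitor. She should therefore keep one treated culture for comparison, examine free SUMO2/3 on a gel that retains small proteins, and check a hot SDS lysate for conjugates that became insoluble. She can then judge the construct under whichever condition performs better.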